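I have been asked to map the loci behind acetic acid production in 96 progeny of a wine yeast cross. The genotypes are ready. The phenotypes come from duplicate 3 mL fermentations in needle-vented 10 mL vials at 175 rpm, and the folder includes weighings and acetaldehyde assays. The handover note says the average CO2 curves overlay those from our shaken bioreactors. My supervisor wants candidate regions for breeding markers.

I need trustworthy phenotypes first, or I may map aeration response. Shaking 3 mL inflates acetic acid and acetaldehyde far beyond wine's range even when those curves overlay. Shaking 5 mL instead tends to depress acetic acid, and either adds replicate noise that hides loci.

I'll compare our values with wine's usual 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. Since not every lab sees this, I'll also run four progeny, six vials each, under our settings and as stationary 5 mL fills. If stationary vials repeat better, as expected, I'll rephenotype that way before mapping.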